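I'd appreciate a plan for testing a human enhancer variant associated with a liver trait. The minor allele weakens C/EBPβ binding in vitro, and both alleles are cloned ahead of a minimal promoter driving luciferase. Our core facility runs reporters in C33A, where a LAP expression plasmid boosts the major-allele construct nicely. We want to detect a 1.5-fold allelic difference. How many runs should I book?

What stands out is C33A, which has little or no BRM and BRG1, the SWI/SNF ATPases that assist C/EBPβ. That may explain why activating C/EBPβ sites in HPV control regions look dispensable there while contributing around fourfold in HeLa. Your alleles could look equal for the same reason. The LAP boost offers no assurance, since surplus activator can work indirectly. The HPV evidence is narrow and reports conflict, so check your own enhancer before booking.

1. Pilot both alleles in C33A and a liver-derived line such as HepG2. Include a validated activating C/EBPβ-site mutant with its wild type, and keep a host only if that pair separates.

2. Titrate 25 to 200 ng of reporter per well in 96-well plates against a fixed normalizer. Within each line, divide the minor allele's area under the normalized curve by the major allele's.

3. Take s, the standard deviation of the log2 ratios across pilot runs. Your target is d = log2(1.5), or 0.585. Book about 8(s/d)² + 2 independent runs in the qualified host for 80% power at two-sided 5%.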